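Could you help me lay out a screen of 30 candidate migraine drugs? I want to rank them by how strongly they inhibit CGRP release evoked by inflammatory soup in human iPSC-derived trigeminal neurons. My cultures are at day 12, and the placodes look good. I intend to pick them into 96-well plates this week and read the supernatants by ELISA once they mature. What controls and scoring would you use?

Evoked CGRP release in these cultures appears to depend on the flat cells around the placodes. Picked placodes turn non-peptidergic, which would leave your drugs almost nothing to inhibit.

First, change the plating. Around day 15, gently dissociate everything with Accutase. Seed on Matrigel at 200,000 total cells/cm² in medium supplemented with N2, vitamin A-free B27, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. That works out to 64,000 cells per 0.32 cm² well. Supporting evidence is sparse and this format is an extrapolation, so pilot densities on either side.

Next, qualify the batch at day 55 or beyond. Most neurons should stain for CGRP, and 24 hours of soup should roughly triple to quintuple release.

Then screen, giving each plate vehicle, soup alone, KCl (80 mM, four hours) and soup plus sumatriptan (10 µM, starting one hour beforehand). Match forskolin throughout. Provided sumatriptan suppresses release, rank candidates by percent inhibition: 100 × (soup − soup with drug)/(soup − vehicle).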